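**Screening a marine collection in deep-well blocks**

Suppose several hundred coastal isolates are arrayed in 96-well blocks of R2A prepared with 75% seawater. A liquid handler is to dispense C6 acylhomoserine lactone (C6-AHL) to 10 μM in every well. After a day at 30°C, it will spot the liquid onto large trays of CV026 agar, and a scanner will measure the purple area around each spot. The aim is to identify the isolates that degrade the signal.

The program needs a medium exchange before the dispensing step. Seawater R2A, like seawater casamino acids medium, can extinguish the CV026 response to this dose of C6-AHL over a day in the absence of cells. A scanner records the same empty patch whether the isolate or the medium is responsible, so an entire block may be reported as active. Image processing cannot recover the difference.

Arrange the run in six stages.

1. Grow the isolates for 24 hours in seawater R2A, which remains a suitable growth medium. Reserve several uninoculated wells in each block.
2. Centrifuge the blocks and aspirate the medium, setting the tips to remove as much liquid as possible without lifting the pellets.
3. Dispense 0.5 mL of 1× phosphate-buffered saline (PBS) containing 10 μM C6-AHL into every well, and mix to resuspend. The reserved wells now serve as cell-free controls.
4. Cover the blocks and shake them overnight at 30°C.
5. Centrifuge again and spot equal volumes of supernatant onto CV026, placing controls on every tray.
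6. Let the pigment develop, scan the trays, and inspect the controls first.

Strong control halos establish that the signal remains detectable after the full procedure when cells are absent. Only then can a missing halo be attributed to an isolate.

Incubation in PBS yields true degraders, but its performance relative to incubation in medium has not been measured. It also examines only the activity that comes with the cells. Enzymes released during growth go into the aspirator waste, so a purple spot does not prove that a strain is inactive.

Build the acceptance rule into the scoring software. Reject any tray with weak or missing control halos, and repeat it after checking the AHL stock, buffer and biosensor. From trays with strong controls, pick the isolates lacking halos for confirmatory testing.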